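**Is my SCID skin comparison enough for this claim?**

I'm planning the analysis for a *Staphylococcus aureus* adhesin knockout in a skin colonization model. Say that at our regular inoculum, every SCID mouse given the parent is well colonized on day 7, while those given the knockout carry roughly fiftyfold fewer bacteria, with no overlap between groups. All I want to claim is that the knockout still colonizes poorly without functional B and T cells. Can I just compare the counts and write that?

**Best answer**

The usual method is to compare strains at one regular inoculum, and its weakness is that a tie in SCID mice can mislead. A dose that uncovers a defect in normal mice may cover it up in immunodeficient ones. The example is *Borrelia burgdorferi* lacking DbpA and DbpB, which looks like its parent in SCID mice at about 10^4 organisms but does worse at about 10^3. Take that as anecdote, with no assurance that it carries over to staphylococci. Still, if your counts were equal and you wanted to claim that the adhesin mainly counters adaptive immunity, I would suggest piloting a tenfold lower dose.

Your counts are fiftyfold apart in the SCID mice themselves, with the parent colonizing every animal. The dose has not hidden the defect, so that weakness has no bearing on your claim. Analyze it in the normal way:

1. Check the plate counts of your inocula to confirm that both groups received comparable numbers of live bacteria.
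2. Express recovery consistently, either per gram or per fixed area of skin, with one value for each mouse.
3. Log-transform the counts and plot every animal. Mark the detection limit, and keep any mice with no colonies in the dataset.
4. Compare the groups with Welch's t-test on the logs, and report the ratio of geometric means with its confidence interval. Use a rank test if some counts are below detection.
5. Include a complemented strain, as usual, if you want to attribute the defect specifically to the deleted gene.

Avoid saying that adaptive immunity plays no part, since it could widen the gap in normal mice. Your narrower statement needs no dose titration. Keep the regular inoculum and write that the knockout's colonization defect persists without functional B and T cells.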